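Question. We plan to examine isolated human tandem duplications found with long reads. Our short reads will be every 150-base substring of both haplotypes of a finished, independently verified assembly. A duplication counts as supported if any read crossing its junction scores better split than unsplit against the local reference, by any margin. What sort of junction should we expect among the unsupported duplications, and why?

Model answer. Assembly errors could create false junctions, but this assembly has been independently verified.

A subtler concern is that we are treating a lack of reads as a lack of distinctive sequence. That inference fails whenever a copying or detection step recovers some sequences much worse than others. With real human Illumina data, roughly three quarters of unsupported tandem duplications have recognisable junctions that are probably just sequenced badly. There, both distinctiveness and error-free junction coverage must be measured on an accurate allele.

Such a loss needs a step at which reads can vanish or be corrupted, and taking every substring provides none. Each junction is crossed perfectly at every possible offset, and no score threshold discards weak evidence. We should therefore expect junctions that 150 bases cannot distinguish from the reference, as happens within long runs of identical repeats. Run the analysis as planned, and report the unsupported junctions as uninformative at this read length.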